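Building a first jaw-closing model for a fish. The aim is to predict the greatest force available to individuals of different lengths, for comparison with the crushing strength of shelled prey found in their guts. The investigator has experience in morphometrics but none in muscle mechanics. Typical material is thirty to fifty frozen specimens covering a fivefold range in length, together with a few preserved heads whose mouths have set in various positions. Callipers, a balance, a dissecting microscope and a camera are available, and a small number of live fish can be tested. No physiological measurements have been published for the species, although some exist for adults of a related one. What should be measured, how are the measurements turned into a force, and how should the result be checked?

Build a static lever model. On thawed fish, measure body length, each adductor division's mass, fibre length and pennation, the in-lever, and the out-lever to the crushing teeth. Photograph tendon angles at prey-sized gapes. Use preserved heads only for anatomy, since fixation and gape alter fibre length. If prey are crushed pharyngeally, model those jaws instead.

Physiological cross-section is mass times cos(pennation), divided by the product of fibre length and density (1.06 g/cm³). Multiply by stress (the relative's value, or 20 N/cm²), the sine of the tendon's angle to the in-lever, and in-lever over out-lever. Sum both sides, repeat at 15 and 30 N/cm², and regress log force on log length.

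Check against best bites from differently sized live fish on a borrowed, calibrated transducer, matching gape and tooth position. The model assumes optimal fibre length, which may occur at different opening angles in small and large fish, so test both at several gapes if you can. Predictions should also exceed the strength of prey found crushed.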